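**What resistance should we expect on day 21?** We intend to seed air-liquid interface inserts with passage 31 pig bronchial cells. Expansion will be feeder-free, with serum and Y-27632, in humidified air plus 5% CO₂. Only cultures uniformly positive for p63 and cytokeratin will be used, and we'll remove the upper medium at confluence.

**Best answer:** Fibroblast overgrowth is the usual fear in serum, but uniform epithelial staining would exclude it. My concern is that your criteria establish who is present, without testing what they can do. Identity can outlast function. Certain mutant mouse livers still stain for the enzyme that makes carbon tetrachloride harmful, yet escape detectable injury, possibly because too little is activated.

Your markers would likewise promise an outcome that doesn't arrive. Expect resistance near the blank. Pig airway cells expanded this long in ambient oxygen form monolayers, then almost always lift off by about day 14, whatever the oxygen during differentiation. Why is unknown.

Expand at 2% O₂ starting at isolation, then differentiate at ambient O₂ without withdrawing Y-27632. Such cultures can exceed 1,000 Ω·cm², though they vary. Follow pilot inserts through day 21, subtracting blank ohms and multiplying by membrane area.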